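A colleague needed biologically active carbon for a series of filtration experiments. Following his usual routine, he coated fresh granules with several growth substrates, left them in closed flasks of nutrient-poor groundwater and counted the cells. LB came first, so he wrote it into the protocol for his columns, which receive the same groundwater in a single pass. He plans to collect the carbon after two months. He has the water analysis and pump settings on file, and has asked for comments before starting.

The screen is suitable for closed batches, but it may have selected the wrong substrate for columns. Without replenishment, nitrogen or phosphorus caps growth on sugar, giving a complete medium the advantage. Flow can remove that cap while sucrose remains bound, allowing severalfold more attached growth than LB.

He should use his records to work out concentration × flow × eight days ÷ dry carbon mass for both elements. If the totals approach or exceed 1.2 mg nitrogen and 0.26 mg phosphorus per gram, sucrose is the better starting choice. If they are far lower, he should pump faster or repeat the screen in miniature flowing columns. That check is worthwhile anyway, since the evidence covers little variety in water chemistry.

The loading should be 24 mg sucrose per dry gram, shaken in 50 mL of sterile solution for 24 hours at room temperature and followed by a short rinse.

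Collection should also move to about day eight, with an unloaded column for comparison. After two months, the carbon will probably resemble material that was never preloaded.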